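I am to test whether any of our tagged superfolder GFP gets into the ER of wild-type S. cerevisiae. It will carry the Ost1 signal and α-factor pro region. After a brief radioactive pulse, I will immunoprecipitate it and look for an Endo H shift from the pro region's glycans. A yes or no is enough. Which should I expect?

The leader offers two solutions to one problem, and duplication can carry a price. For this GFP, the pro region mostly assists posttranslational entry, which Ost1 sidesteps. Keeping both speeds ER export but can reduce secretion in this yeast through greater Vps10-dependent loss. Were yield the question, I would compare leaders.

But Vps10 acts in the Golgi, on protein that has already entered the ER. However much it later diverts, it can neither prevent that entry nor put glycans on cytosolic protein.

I expect a yes. Labs have mixed success with these leaders, and this assay is itself the check on ours. I will keep the construct and run treated and untreated samples in adjacent lanes.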